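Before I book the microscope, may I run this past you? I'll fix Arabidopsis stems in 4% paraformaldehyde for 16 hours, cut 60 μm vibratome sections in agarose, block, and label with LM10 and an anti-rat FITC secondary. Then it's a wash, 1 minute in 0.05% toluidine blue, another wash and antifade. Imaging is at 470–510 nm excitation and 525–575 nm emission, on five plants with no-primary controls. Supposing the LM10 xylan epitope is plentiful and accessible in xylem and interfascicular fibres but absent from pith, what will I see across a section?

LM10 is a rat monoclonal against unsubstituted or lightly substituted xylan, so your secondary matches, and your filters suit FITC. With the epitope plentiful and accessible, the cut faces of the secondary walls should collect a lot of antibody.

The toluidine blue does make me stop for a moment, because it binds those same lignified walls. Could it quench the fluorescein along with the autofluorescence? It absorbs mainly in the orange and red, with a tail into your emission band, so some dimming is possible. But hiding an abundant epitope would take nearly complete quenching. One minute at 0.05%, followed by a wash, is a light stain, and the fluorescein sits on antibodies at the exposed surface, with little dye in its light path. That should leave ample signal over a reduced background.

You should see bright green xylem walls in each vascular bundle, joined by green arcs of interfascicular fibres to form a ring around a dark pith. The no-primary sections should show only faint residual wall fluorescence.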